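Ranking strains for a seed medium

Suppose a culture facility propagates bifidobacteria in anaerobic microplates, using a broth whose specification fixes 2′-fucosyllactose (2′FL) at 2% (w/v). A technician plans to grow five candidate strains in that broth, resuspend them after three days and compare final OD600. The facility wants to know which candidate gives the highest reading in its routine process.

Final OD depends on sugar concentration and can fall as more is supplied. In modified MRS, *Bifidobacterium infantis* ATCC 15697 reaches nearly twice the OD on 0.4–0.8% 2′FL that it does on 2%. Grading what a strain can attain therefore calls for a concentration series.

This facility, however, is asking about a broth fixed at 2%. A higher peak at some other concentration would not change how any candidate performs in its process. Run the five strains in replicate at 2%, rank their blank-corrected readings, and report the concentration alongside the ranking.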